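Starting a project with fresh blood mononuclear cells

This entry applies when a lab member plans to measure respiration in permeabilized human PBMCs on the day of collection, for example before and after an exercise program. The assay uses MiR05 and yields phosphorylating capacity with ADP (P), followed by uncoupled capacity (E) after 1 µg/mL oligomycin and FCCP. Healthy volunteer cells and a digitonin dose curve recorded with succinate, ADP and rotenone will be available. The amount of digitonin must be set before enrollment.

Choose digitonin by running the entire assay at more than one dose and looking for high, closely matched P and E. Do not just take the top of the dose curve. The curve is biphasic in these cells, and limited evidence places its top above the appropriate dose.

1. **Process blood promptly, on the study's own schedule.** A day at room temperature before isolation lowers P, and about two days shifts the curve's peak to a lower dose. Refrigerated samples also lose capacity by two days.
2. **Use 5 million cells/mL.** Most rates per cell come out low at 1 million/mL.
3. **Pick a candidate dose and one below it.** Use the curve as a bracket, with 3–6 µg per million cells as a starting range. A curve recorded without ADP peaks at a smaller dose, but that value needs testing too.
4. **Test both on one healthy preparation.** Splitting the sample keeps donor differences out of the comparison.
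5. **Complete each run.** Give digitonin about 15 minutes with pyruvate and malate. Measure P after ADP, glutamate and succinate. Measure E after oligomycin and stepwise FCCP. Both are needed because underdosing leaves P below E, whereas overdosing leaves E below P.
6. **Flag a run if the smaller rate divided by the larger is under 0.8.** Inspect the rates themselves too, since a large excess lowers them together.
7. **Adjust the dose.** Recovery of E, or of both rates, at the lower dose calls for less digitonin. P well short of E calls for trying more.
8. **Check the other reagents if E stays well below P at all doses.** Oligomycin and FCCP could also suppress E, so try at most 50 nM oligomycin and look for FCCP overshoot. Then repeat the comparison, because the range isn't established with less oligomycin.
9. **Rerun flagged study samples at adjacent doses.** One donor's dose may not suit another, although a persistent difference could be biological and should not be tuned away.

Enter in the project protocol the dose with the smallest gap between P and E at which neither is depressed.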